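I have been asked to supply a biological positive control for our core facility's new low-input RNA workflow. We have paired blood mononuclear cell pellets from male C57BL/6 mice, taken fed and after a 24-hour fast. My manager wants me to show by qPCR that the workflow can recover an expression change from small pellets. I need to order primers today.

I need genes that actually move in this material, or I will blame the workflow for the biology. My first thought is PPARα targets, since fasting raises them in human mononuclear cells. In mice at 24 hours, though, Cpt1a and Slc25a20 give no clear rise and Plin2 goes down. A perfect extraction could look broken.

So I will order Srebf1, Insig1 and Scd1. Less insulin means less SREBP-1 activity, and all three should decline. That makes sensitivity my next concern, because the fed signal must sit comfortably above the detection limit at low input.

For each pellet, I will subtract mean reference Ct from target Ct. Subtracting the fed value from the fasted one gives ΔΔCt, and I want 2^(−ΔΔCt) below one across the animals. I will also check their records for weight loss and raised ketones.

This pattern rests on little evidence, and other labs' experience varies. Before treating it as a standard, I will test spare pellets with our established extraction.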